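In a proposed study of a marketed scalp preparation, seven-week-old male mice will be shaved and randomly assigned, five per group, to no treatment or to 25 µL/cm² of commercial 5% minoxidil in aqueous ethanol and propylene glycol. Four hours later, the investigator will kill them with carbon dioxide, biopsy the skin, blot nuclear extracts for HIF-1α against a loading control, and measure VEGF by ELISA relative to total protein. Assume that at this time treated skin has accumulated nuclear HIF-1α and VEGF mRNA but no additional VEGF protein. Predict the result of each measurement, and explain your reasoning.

If this experiment misled you despite even loading, I would look first at the kill and biopsy, because HIF-1α responds to oxygen within minutes. Asphyxia could raise it in both groups, while slow extraction could let it decay. To hide the difference, however, a few minutes of terminal hypoxia would have to rival up to four hours of accumulation, or most of the protein would have to be lost. Neither is likely with prompt freezing and cold extraction, and that interval is too short to make appreciable new VEGF protein.

The other thing your untreated controls cannot reveal is a response to ethanol and propylene glycol on shaved skin. One small application probably causes only mild irritation. Even a larger effect would change the attribution without changing the readings, since you are testing the whole preparation and the skin's state is given.

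Expect a stronger nuclear HIF-1α band relative to the loading control in treated mice, and no difference in VEGF per total protein. The ELISA detects protein, so it cannot see the extra mRNA, and protein accumulation can lag behind transcription. RT-qPCR would show that early response. Add a vehicle group if you want to credit minoxidil itself.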